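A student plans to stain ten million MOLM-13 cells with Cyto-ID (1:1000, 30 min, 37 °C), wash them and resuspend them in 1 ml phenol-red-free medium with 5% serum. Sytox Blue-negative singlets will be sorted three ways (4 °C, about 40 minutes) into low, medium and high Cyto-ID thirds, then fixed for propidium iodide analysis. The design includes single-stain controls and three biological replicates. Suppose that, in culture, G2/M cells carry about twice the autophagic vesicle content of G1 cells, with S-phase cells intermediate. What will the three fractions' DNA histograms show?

The sorter measures total Cyto-ID fluorescence per cell, which rises with autophagic vesicle content. G2/M cells should therefore be up to about twice as bright as G1 cells, with S-phase cells between them, so sorting by brightness will partly sort by cell cycle phase. This holds even if the extra vesicles simply reflect larger cells.

Could the signal fade enough during the wait to put later cells in lower gates? The loss would need to be substantial compared with the twofold difference between phases. At 4 °C, vesicle turnover and dye export are very slow, so little should be lost in 40 minutes. Cells of all phases also pass through in random order, so slight fading would only blur the gate boundaries, without creating or reversing the trend.

Separation will be incomplete because vesicle content varies within each phase. Also, G2/M cells typically make up only roughly 10 to 20% of a growing culture, so they cannot fill the top third even if all of them land there.

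The histograms will therefore shift progressively from 2N towards 4N. The low fraction will have a dominant 2N (G1) peak, with few S-phase and very few 4N cells. The medium fraction will be intermediate, containing mainly G1 and S-phase cells. The high fraction will have the smallest G1 peak, many S-phase cells and the largest 4N (G2/M) peak.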